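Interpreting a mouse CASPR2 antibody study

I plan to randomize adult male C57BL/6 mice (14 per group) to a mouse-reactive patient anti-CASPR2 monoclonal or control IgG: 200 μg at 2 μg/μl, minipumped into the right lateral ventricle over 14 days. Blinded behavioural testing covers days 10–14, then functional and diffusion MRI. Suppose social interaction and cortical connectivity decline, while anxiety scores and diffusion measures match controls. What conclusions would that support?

Randomization, blinding and matched control IgG allow group differences to be attributed to the patient antibody, since both groups share the surgery, infusion and protein load.

One question is whether antibody delivered to a single ventricle would wash out before reaching tissue. The pump supplies about 0.6 μg per hour. Against cerebrospinal fluid production of roughly 20 μl per hour, that suggests a sustained concentration of about 30 μg/ml, or 200 nM, with ten days for distribution before testing. Tissue levels will be lower and uneven, but inadequate delivery would push results towards no difference. It would not create the social and connectivity deficits, which themselves indicate that an effective amount reached responsive circuits.

The negative findings apply to this exposure and duration. With 14 mice per group, only fairly large effects, roughly one standard deviation or more, would be reliably detected. Similar anxiety scores make anxiety a less likely explanation for reduced interaction, while similar diffusion measures argue against substantial microstructural damage without excluding synaptic changes.

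The study would support the conclusion that this monoclonal, delivered into the cerebrospinal fluid, is sufficient to reduce social interaction and cortical functional connectivity in adult male mice, without detectable changes in anxiety or diffusion measures. That supports a pathogenic, predominantly functional effect, although it does not establish that the connectivity change causes the social deficit.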